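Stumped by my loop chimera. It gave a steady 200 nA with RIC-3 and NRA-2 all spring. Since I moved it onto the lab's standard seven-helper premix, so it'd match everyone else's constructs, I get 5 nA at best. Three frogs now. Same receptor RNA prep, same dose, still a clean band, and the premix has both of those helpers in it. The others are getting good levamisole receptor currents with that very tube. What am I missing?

My bet is that the five extra helpers are suppressing your chimera, so go back to RIC-3 and NRA-2. Helpers aren't additive, and even ones that each help a receptor can shrink or abolish its current when pooled, perhaps because an unbalanced set disrupts assembly. Your colleagues' currents show that the tube is active, but not that it suits your construct.

The other good candidate is dose. A seven-way premix may supply much less RIC-3 and NRA-2 than you used before, or add enough total RNA to compete with your receptor for translation. Compare the nanograms per oocyte in both recipes first.

Then inject four groups from one frog, about ten cells each, keeping receptor dose and volume constant: your spring recipe, the premix, just the two helpers at their premix doses, and the premix topped up to your spring doses if it falls short. If the pair works at premix doses, the extras are responsible. If the pair fails at those doses and topping up rescues the premix, it was dilution. Should the spring recipe fail too, remake the receptor RNA, since a clean band doesn't guarantee translation.

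If you want any extras, add them back singly, with an equal mass of unrelated RNA as a control for competition, and keep one only if it beats your pair on the same day. That goes even for NRA-4, the usual partner of NRA-2. For a matched comparison, run the parent receptor with your pair too.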